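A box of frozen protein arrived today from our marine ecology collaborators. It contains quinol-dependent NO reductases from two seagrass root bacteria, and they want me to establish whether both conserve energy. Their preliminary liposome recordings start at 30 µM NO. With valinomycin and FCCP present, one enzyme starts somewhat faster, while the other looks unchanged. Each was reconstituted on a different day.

A quick verdict would label the second enzyme electroneutral when it might simply be more sensitive to valinomycin. Direct inhibition by roughly a third would wipe out a 1.5-fold stimulation, with or without FCCP. Little is known about how widely this sensitivity occurs, so both proteins need testing.

I will begin in detergent, which cannot sustain a gradient. Each enzyme gets solvent, valinomycin, FCCP, CCCP and the relevant mixtures, at assay concentrations with the assay donor. For every treatment, f is its rate over the solvent rate. Everything else depends on finding a protonophore with f close to 1.

That compound, perhaps 10 µM CCCP, goes by itself into vesicles that have never seen valinomycin. I could divide the old ratios by f, but partitioning differs between micelles and bilayers, so I would only get a rough guide.

I will record treated and untreated samples separately, down to zero NO. Their starting concentration is high enough for substrate inhibition, which may affect only the uncoupled trace noticeably. After locating the optimum, probably at 5–10 µM, I will read both slopes at that same concentration. Uncoupled over coupled gives the respiratory control ratio.

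The donor chemistry could create its own gradient, so I will use both menadione/dithiothreitol and phenazine methosulfate/ascorbate. A non-electrogenic cytochrome c-dependent NO reductase, handled identically, should remain unstimulated.

Different reconstitution days could also mean different leakiness. I will include an aa3-type cytochrome c oxidase in each new preparation and divide the NO ratio by the oxygen ratio. This checks the batch, as the two proteins mostly end up in different vesicles.

If a ratio around 2 survives all this, I can report support for electrogenicity, without claiming pumping or a proton route. A ratio around 1 would fit electroneutrality, but a gradient-insensitive limiting step would look the same, so I would then measure membrane potential directly.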